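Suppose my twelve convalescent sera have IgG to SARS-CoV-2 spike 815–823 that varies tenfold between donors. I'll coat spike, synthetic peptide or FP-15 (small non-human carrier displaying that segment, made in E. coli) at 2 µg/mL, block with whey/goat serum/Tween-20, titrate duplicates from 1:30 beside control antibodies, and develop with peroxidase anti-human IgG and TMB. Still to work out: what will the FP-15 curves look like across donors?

My first question is what else these sera could bind in an FP-15 well. The carrier offers much more surface than nine spike residues, and control monoclonals won't reveal human antibodies against it. To scramble the donor ranking, though, those antibodies would have to rival the epitope response and vary independently of it. Being non-human doesn't make a protein something people are commonly immunised against, and nothing here suggests prior exposure. I'd expect modest background, mattering mainly in the weakest donors.

I also wonder about E. coli contaminants, since most adults have antibodies to them. With a well-purified protein at 2 µg/mL, they should occupy little of the surface. They could lift the 1:30 wells, but should dilute out before a good specific response does. Ungrafted or epitope-mutated carrier, prepared the same way, would check both possibilities.

So I expect ordinary declining titration curves, shifted along the dilution axis according to each donor's anti-815–823 IgG. The strongest sera may plateau in the first wells, while the weakest may show only a tail near background. A tenfold spread corresponds to about two threefold dilution steps, although the measured spread may differ somewhat because the graft presents one conformation. The ranking should broadly follow the synthetic peptide, provided that coats adequately, and agree less well with spike, which reports many other epitopes and will generally give higher titres. I'd compare endpoint titres or areas under the curves, since absorbance at 1:30 could compress the differences.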